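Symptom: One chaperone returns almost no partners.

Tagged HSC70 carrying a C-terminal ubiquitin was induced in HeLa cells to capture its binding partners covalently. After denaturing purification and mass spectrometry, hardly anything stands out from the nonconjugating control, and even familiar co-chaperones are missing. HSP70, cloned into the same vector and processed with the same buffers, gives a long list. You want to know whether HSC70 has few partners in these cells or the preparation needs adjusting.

Check residue 48 of the fused ubiquitin first. If it is lysine, rebuild the bait with K48R. Wild-type ubiquitin can reduce an HSC70 list of a thousand or so proteins to almost nothing while leaving HSP70 unaffected. The probable cause is that K48-linked chains route the bait and its captives to the proteasome. Changing linkers or depleting endogenous HSC70 would leave that cause in place, and the empty list says nothing about the size of the clientele.

1. Install K48R in every bait you will compare, including HSP70. Mixed ubiquitin variants can create false specificity.
2. Derive a ΔGG control from each new bait by deleting ubiquitin's two terminal glycines. Prepare a ubiquitin-only control as well.
3. Run a blot. Continue when the active bait gives a ladder of conjugates and ΔGG does not.
4. Collect about twelve active and twelve ΔGG isolations under denaturing conditions. Halving the replication may cost most of the hits.
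5. Scale intensities to recovered bait, and fill missing values from the lowest 5% of intensities.
6. For each protein, divide mean active intensity by mean ΔGG intensity. Shuffle the labels 1,000 times to obtain p-values, and hold the false discovery rate at 5%.
7. Discard ubiquitin-only hits and favor proteins that return in independent experiments. Expect only about half of an HSC70 list to recur consistently.
8. To pick out likely clients, repeat with the substrate-binding mutant V438F. Clients should drop away while major co-chaperones stay.

The repair has worked when HOP, HIP and HSP90 are recovered.

This behavior is documented in just one human cell line, and the degradation has not been measured directly. To explore it in yours, compare wild-type and K48R ladders with and without brief proteasome inhibition, bearing in mind that this check has not been validated.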